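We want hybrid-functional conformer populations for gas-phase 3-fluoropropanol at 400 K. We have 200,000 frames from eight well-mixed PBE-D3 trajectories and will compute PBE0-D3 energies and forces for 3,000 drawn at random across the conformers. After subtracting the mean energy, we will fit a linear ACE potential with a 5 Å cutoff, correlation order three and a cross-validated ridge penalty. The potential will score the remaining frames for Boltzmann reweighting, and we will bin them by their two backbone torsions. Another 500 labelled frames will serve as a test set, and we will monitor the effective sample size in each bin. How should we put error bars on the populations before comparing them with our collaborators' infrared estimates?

The tempting error bar treats 200,000 frames as independent, but populations are only as precise as the number of conformer exchanges allows. Effective sample size measures uneven weights and misses that time correlation. Our eight well-mixed trajectories give us natural independent units to resample.

Could the potential bias the weights? At 400 K, kT is about 3.3 kJ/mol, so a systematic error of 0.3 kJ/mol between conformers shifts their ratio by about 9%. The 5 Å cutoff might miss the direct distance between fluorine and the hydroxyl hydrogen in extended forms, but the central carbon sees the whole molecule, and correlation order three can describe torsions. With 3,000 sets of energies and forces for twelve atoms, we expect a good fit, and the 500 test frames will show whether residuals differ by conformer. Subtracting the mean energy is harmless because a constant cancels on normalisation.

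Poor overlap also seems unlikely. PBE and PBE0 prefer slightly different bond lengths, which will spread the weights, but probably tolerably in so small a molecule, and we are already watching each bin. Binning on two torsions correctly sums over hydroxyl orientations, provided the infrared assignments are grouped the same way, including mirror pairs. What resampling cannot capture is error from the functional, classical nuclei or our collaborators' band intensities, so a modest disagreement would not by itself indict the fit.

We will proceed as planned and bootstrap whole trajectories, refitting the inexpensive linear potential on their labelled training frames and recomputing the normalised populations each time. With only eight trajectories, we will quote approximate 95% intervals as 2.4 times the bootstrap standard deviation. Beside them will go each bin's effective sample size and mean test residual, with the intervals described as sampling and fitting uncertainty for classical PBE0-D3 populations.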